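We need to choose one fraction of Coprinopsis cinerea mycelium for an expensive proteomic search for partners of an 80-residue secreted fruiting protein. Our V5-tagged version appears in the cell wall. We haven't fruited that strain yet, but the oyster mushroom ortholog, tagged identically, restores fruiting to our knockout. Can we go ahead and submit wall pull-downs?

You could end up cataloguing partners of a dead bait. A tag harmless to one ortholog can completely inactivate another, even when it reaches the right compartment. First measure your fusion's rescue in several knockout transformants against wild type, knockout and untagged complement. Meanwhile, build shorter-tag and relocated-tag alternatives, and maintain the tagged oyster mushroom construct. If your own fusions fail, use that as a declared surrogate. Before paying, confirm the fraction by blotting for untagged Coprinopsis protein, with compartment markers and a lysis control.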